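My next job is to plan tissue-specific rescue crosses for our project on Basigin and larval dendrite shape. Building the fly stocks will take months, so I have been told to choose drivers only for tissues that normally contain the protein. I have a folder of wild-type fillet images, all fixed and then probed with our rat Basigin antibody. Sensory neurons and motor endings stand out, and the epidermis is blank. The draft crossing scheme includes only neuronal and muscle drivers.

Dropping the epidermal driver would stake months on an unreliable negative. With this antibody, fixation beforehand can conceal epidermal Basigin while nerves and motor endings stain beautifully. I need images from tissue that met the antibody alive.

I'll bathe freshly opened larvae in primary for 15 minutes at room temperature, using 1:100 in saline without detergent as my first guess. After rinsing with PBS three times for 3 minutes, I'll immediately fix them in 4% paraformaldehyde for 18 minutes. From there through the secondary, I'll try 0.3% Tween-20, given the reported trouble with Triton X-100. Merely changing the buffer in our old protocol would leave the epidermis blank.

I also want fixed-first and no-primary samples photographed at the same exposure. If live staining outlines epidermal cells along with a Coracle counterstain, I'll see whether a GFP trap agrees, in case the antibody has clustered its target. Labeling along dendrites alone won't tell me which tissue owns it. Presence won't prove function either, but it would justify a rescue cross, so I'm adding an epidermal driver to the draft while I check.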